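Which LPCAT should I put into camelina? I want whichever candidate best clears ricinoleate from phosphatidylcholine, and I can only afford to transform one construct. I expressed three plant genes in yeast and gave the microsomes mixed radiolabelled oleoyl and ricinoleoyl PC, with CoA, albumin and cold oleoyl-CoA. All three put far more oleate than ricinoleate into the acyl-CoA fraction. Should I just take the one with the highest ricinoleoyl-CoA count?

Best answer: Don't rank them yet, because those counts show only what survived. Yeast thioesterases rapidly split ricinoleoyl-CoA, and neither albumin nor cold oleoyl-CoA saves it. Almost all transferred ricinoleate ends up as free acid in the chloroform, which can reverse the apparent preference.

Separate that phase by TLC. For each acyl group, add free acid counts to acyl-CoA counts, subtract the empty-vector total and divide by specific radioactivity. Check that excess DTNB, which scavenges CoA, nearly abolishes release, since phospholipase activity would persist. Then choose your construct using those totals.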